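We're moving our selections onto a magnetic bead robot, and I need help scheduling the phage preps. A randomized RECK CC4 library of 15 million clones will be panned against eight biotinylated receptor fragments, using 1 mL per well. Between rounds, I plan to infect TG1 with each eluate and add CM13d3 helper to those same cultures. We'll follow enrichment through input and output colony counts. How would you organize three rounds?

Produce the input for every round by electroporating plasmid into DH5alpha that already carries CM13d3. Adding this helper to TG1 costs a CC4 library several logs of titer relative to the parent domain, and that loss occurs before anything reaches the robot.

For round one, purify the pool from helper-free TG1 and obtain at least 45 million DH5alpha transformants, enough to retain about 95% of an even library. After recovery, grow them overnight at 32°C in a non-baffled flask with 50 µg/mL ampicillin plus 70 µg/mL kanamycin. Clear the culture by centrifugation and titer it on TG1 under ampicillin selection.

Expect about 10^10 to 10^11 colony-forming units per mL, which puts roughly 700 to 7,000 copies of each clone in 1 mL. Buffer and block the supernatant before loading the wells.

After each run, recover the eight eluates separately in TG1 without helper. Put eight plasmid preps, eight electroporations and an overnight production step on the calendar before round two, and again before round three.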